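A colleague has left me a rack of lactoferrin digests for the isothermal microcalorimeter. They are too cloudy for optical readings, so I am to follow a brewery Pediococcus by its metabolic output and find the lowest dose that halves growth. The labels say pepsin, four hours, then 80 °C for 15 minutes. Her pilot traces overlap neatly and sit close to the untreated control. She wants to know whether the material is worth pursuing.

My instrument can only report whatever activity survived preparation, and every tube here was heated. Compared with a pH stop, that can push the inhibitory dose up around twentyfold. Neat traces would look just as neat after such a loss. Knowing that lactoferricin is thermostable does not reassure me, since the digest might rely on larger pieces or peptide combinations.

I will ask for fresh digest, divided before stopping. We will heat one portion and ease the other to a steady pH 8.0 by stirring in 1 M NaOH. Both will be adjusted to equal pH and salinity and freeze-dried whole.

I will run twofold dilutions, expressed as starting protein, with one fixed inhibition criterion. Undigested lactoferrin and a salt-matched pepsin blank get their own ampoules, and SDS-PAGE will show any surviving protein.

Then I will divide the heated inhibitory dose by the unheated dose. Fourfold or more over independent digests would implicate heating. There is too little evidence to predict the ratio for Pediococcus, so my verdict waits for the unheated samples.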